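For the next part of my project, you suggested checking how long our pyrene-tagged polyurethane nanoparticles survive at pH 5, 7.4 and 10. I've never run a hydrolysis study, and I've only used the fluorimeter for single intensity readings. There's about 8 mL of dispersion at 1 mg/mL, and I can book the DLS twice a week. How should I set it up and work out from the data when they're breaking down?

Set up three tubes per pH, each with 0.5 mL of dispersion and 4.5 mL of buffer, leaving 3.5 mL for reference and repeats. Use filtered 10 mM acetate (pH 5), phosphate (7.4) and carbonate (10), matched for ionic strength with NaCl. Keep them sealed and dark at 37 °C, and check the pH weekly, as carbonate drifts.

Measure at the start, after a day, then twice weekly for four to six weeks, returning samples to their tubes from clean cuvettes. Expect pH 10 to change first. For DLS, record size, PDI and derived count rate.

On the fluorimeter, choose an emission scan, excite near 340 nm and collect 360 to 550 nm with a 1 to 2 nm emission slit. Keep settings fixed and subtract a buffer blank. Divide the third peak (near 385 nm) by the first (near 375 nm) to get I3/I1, and track any broad band near 480 nm. A drift either way means the dye's surroundings are changing.

Plot everything against time, alongside freshly diluted fridge stock. A sustained fall in count rate without sediment, backed by a spectral change, suggests breakdown, whereas growing size and PDI suggest aggregation. Compare the times taken to lose half the scattering. Chains can break inside intact particles, so freeze-dry the final samples for SEC, especially if nothing seems to happen.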